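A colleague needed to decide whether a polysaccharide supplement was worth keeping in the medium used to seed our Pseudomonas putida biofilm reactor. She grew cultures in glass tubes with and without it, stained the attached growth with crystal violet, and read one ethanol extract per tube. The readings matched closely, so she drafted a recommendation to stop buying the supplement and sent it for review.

The recommendation should wait. Supplemented biofilm may hold back more dye in ethanol, so even precise, matching extracts can conceal heavier staining. Drain the same tubes, controls and clean-looking ones included, and add 10% acetic acid at the volume used for ethanol. After an hour, read at 570 nm against the acid, and compare both fractions between groups. If the tubes are gone, repeat the assay. Should the supplement increase bound dye, confirm that this means more cells before deciding, because matrix also stains.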